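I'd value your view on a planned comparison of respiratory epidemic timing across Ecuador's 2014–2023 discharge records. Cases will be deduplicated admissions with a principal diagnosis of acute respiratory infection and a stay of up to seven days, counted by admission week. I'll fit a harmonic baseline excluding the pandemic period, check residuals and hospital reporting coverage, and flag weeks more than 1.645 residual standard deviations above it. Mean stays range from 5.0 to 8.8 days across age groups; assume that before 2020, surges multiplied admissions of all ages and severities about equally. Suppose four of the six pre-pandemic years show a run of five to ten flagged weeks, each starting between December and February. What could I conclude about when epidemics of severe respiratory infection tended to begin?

My first thought is the seven-day limit. It suits brief illnesses, and with mean stays of 5.0 to 8.8 days it will discard many patients, especially in the longer-staying age groups. To shift the timing, though, surges would have to fall disproportionately on those patients. Since they multiply all ages and severities about equally, the baseline and the excess shrink together. Even losing half the cases would raise relative counting noise by only about 40%, which in national counts might move a marginal starting week but hardly a season.

I also wonder about the harmonic baseline, which was developed for temperate populations with one regular winter cycle. Ecuador's coast and highlands need not move together, and a fitted curve absorbs any rise that recurs annually. Still, the residual checks should expose a poor fit, and runs of five to ten weeks repeatedly starting in the same quarter are hard to attribute to scattered false alarms.

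I would conclude that before the pandemic, epidemics of hospitalised respiratory infection, defined as sustained national excesses over the seasonal baseline, tended to begin between December and February, doing so in four of six years. Under the stated assumption, that timing also applies to the more severe, longer-stay cases.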